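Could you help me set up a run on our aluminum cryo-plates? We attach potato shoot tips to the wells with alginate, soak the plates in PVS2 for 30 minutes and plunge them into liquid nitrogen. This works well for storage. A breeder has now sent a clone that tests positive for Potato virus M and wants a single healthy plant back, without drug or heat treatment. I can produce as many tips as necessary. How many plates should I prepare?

Settle the exposure before counting plates. Virus M is difficult to eliminate, and your storage treatment probably saves infected cells along with the meristem, whatever carrier holds the tip. More plates at 30 minutes would mostly buy more infected plants.

Keep lengthening the PVS2 soak until organized shoots come from only about 3–5% of frozen tips. Don't stop when regrowth merely dips, don't reach for low regrowth by shortening the soak, and don't omit the plunge. None of these is likely to clear a stubborn virus.

Begin with 120, 135 and 150 minutes at 22°C. These times have only slight support, from virus S and foil carriers, and alginate may shift the response. Let your own shoot counts decide.

Then multiply the regrowth fraction by the expected clean fraction to get y. You need ln(0.05)/ln(1−y) tips for a 95% chance of success. Assuming y is 0.01, that means about 300 tips, or 30 ten-well plates, plus spares. Screen all regenerants by RT-qPCR at three months, and confirm negatives after another three under glass.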